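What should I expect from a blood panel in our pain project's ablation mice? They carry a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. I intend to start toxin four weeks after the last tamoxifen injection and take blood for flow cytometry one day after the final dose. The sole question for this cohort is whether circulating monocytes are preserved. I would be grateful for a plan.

Keep the four-week gap after tamoxifen, because that is what protects the cells you are measuring. Recombined blood monocytes are replaced during it by cells without the receptor, and three weeks is enough. Expect counts close to those in toxin-only controls.

The gap does not protect long-lived recombined cells, and dorsal root ganglion macrophages can be depleted along with microglia. That matters when someone measures pain in the first two days after toxin and assigns the result to microglia. Your cohort answers a question about blood alone, so ganglion recovery has no bearing on your sampling date.

Dose the experimental mice and toxin-only controls together, and bleed them at the same time of day. Run your usual monocyte panel, for example CD45, CD11b, CD115 and Ly6C with a viability dye. Include counting beads so that you can compare cells per microlitre as well as percentages.

Take the blood one day after the final dose as intended. If the groups match, conclude that your regimen preserves circulating monocytes.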